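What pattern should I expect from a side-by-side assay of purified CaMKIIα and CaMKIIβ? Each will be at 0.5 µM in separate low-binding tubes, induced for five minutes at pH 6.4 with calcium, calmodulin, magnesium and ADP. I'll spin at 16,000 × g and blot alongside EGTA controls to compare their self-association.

You are judging two targets at a sensitivity that suits the stronger. Under that arrangement, "less" easily reads as "none". Directly labelled antibodies do this when they find tumour cells rich in cytokeratin but miss most of those with little.

Here α is the bright cell and your spin is the faint stain. Expect a convincing α pellet and β near background, wrongly suggesting that only α self-associates.

β does cluster, but its assemblies largely stay up at 16,000 × g, probably because they're smaller or looser. Pre-clear both stocks for 45 minutes at 100,000 × g and 4 °C. Then add parallel reactions, controls included, spun for 30 minutes at that force and temperature. Compare pellet/(pellet + supernatant), and expect β to exceed its control while still responding less than α.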